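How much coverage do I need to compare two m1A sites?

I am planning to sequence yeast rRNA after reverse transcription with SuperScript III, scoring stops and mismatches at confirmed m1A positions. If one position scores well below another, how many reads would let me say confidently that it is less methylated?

Most people would sequence deeper and test the two proportions, but no depth distinguishes scarce methylation from poor detection. Your enzyme gives a far smaller signal at yeast 25S position 2142 than at 645, although they are equally methylated and their surroundings look similar.

At each site, total the stops and mismatches and divide by every read that gets there, stopped ones included. Your starting interpretation should be that methylation is plausibly that high or higher. Unless you have measured each site by an independent method, stick to "this position gives less signal".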